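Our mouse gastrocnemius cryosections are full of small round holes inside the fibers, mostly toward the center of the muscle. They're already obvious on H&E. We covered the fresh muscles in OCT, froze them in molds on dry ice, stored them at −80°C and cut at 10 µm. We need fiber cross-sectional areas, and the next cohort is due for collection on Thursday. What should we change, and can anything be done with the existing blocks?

Those holes are almost certainly ice crystal damage. Dry ice freezes muscle too slowly, and a covering of OCT insulates it, so the center suffers most.

On Thursday, freeze in isopentane cooled in liquid nitrogen until white solid forms on the bottom of the beaker, around −150°C. Blot each muscle dry, avoid saline, and stand it on cork with just a little tragacanth or OCT at the base. Plunge for 20 to 30 seconds, let the isopentane evaporate on dry ice, and store in prechilled tubes at −80°C. Use cold forceps and cut at about −20°C, since any thawing can bring the holes back. Practice on a spare muscle and check it by H&E beforehand.

The existing blocks may be partly recoverable. Take your least valuable one, trim away the OCT, let it just thaw completely, blot it and refreeze as above. This often closes many holes, but it can change fiber size, so treat all groups alike and don't pool those measurements with the new cohort.

Before risking that, stain a section for laminin. If the outlines are intact, you may get usable areas and minimum Feret diameters as they are. Compare matched regions, because measuring only the undamaged rim overrepresents the large glycolytic fibers.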